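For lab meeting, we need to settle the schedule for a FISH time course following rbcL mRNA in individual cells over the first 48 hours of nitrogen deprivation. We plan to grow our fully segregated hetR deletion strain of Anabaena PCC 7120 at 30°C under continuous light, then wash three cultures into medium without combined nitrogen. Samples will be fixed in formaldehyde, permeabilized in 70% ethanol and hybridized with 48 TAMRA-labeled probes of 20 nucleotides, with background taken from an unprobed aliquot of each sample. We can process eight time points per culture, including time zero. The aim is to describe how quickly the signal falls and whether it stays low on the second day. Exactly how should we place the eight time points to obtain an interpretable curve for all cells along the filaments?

Your schedule has to resolve a possibly rapid fall while leaving enough samples to distinguish a plateau from a rebound, so it is worth checking what could distort either part.

In wild-type filaments, heterocysts would shut off rbcL while vegetative cells recovered as nitrogen fixation began, which would call for dense sampling around differentiation. Your fully segregated hetR deletion makes no heterocysts and should not fix nitrogen aerobically, so you need not spend points there. Continuous light also removes any light-dark transitions to schedule around.

Phycobiliproteins fluoresce in the TAMRA range and are degraded during starvation, which could mimic transcript loss. However, your unprobed aliquot of each sample follows that changing background through the same fixation and ethanol treatment. It corrects the population average, although values for individual dim cells will be less certain.

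Poor probe entry through heterocyst envelopes does not arise in this strain. Starvation could still alter permeability somewhat, but moving time points would not remedy that.

The wash briefly changes light and inorganic carbon supply, both of which affect rbcL. Because bacterial messages can turn over within minutes, a very early sample risks mostly reporting the transfer. Starting at one hour allows some recovery, and samples at three and six hours will show whether a drop persists. Nitrogen reserves in cyanophycin and phycobilisomes could instead delay the response, which makes twelve hours worth keeping. Three later points can then show the direction of the second day.

I would fix samples at 0, 1, 3, 6, 12, 24, 36 and 48 hours in all three cultures, taking zero immediately before washing and timing the rest from resuspension. I expect most of the fall within the first twelve hours, followed by a low signal along the filaments without sustained recovery. I am fairly confident of that shape and less sure of its speed, which this spacing accommodates. The rest of your plan can go ahead as written.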